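Dear student,

A hasty reader would blame the fluorescent probes when maltose-binding protein shows no movement on receiving maltose. But protein purified from mammalian cells can be closed before the experiment begins, probably gripping a host molecule that survives washing. Weaken its binding pocket, and it opens and responds to maltose again.

Similar haste would persuade you that malaria parasites release male gametes without glucose, when the serum in their medium is providing it. Cutting serum to about 0.1% uncovers the requirement, although removing it all makes release unreliable, probably through loss of another component. Each flat response seems to come from a need already met.

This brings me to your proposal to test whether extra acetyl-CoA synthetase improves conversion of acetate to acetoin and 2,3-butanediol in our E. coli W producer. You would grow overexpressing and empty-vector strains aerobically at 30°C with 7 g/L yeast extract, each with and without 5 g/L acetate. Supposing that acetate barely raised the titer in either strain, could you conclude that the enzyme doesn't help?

You would be judging the response to a raw material in cells that already have an alternative, and under those conditions even an important input can appear idle. The extract feeds your pathway much as serum feeds the parasites. It can sustain growth with almost no net product from acetate, so your strains might be as uninformative as that closed protein. You could discard a useful modification without having fairly tested it.

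Keep the acetate-free cultures, but don't expect subtraction to recover conversion that never took place. As with serum, the supplement's useful role has to be preserved, though here the known route is replacement. Use buffered mineral medium with trace metals, vitamins and about 0.9 g/L aspartate, supplied only at inoculation. Preferably build both strains in a background lacking ldhA and adhE, aerobic though your cultures are. Confirm that acetate now raises the summed products in the empty-vector strain, and then compare net yields.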